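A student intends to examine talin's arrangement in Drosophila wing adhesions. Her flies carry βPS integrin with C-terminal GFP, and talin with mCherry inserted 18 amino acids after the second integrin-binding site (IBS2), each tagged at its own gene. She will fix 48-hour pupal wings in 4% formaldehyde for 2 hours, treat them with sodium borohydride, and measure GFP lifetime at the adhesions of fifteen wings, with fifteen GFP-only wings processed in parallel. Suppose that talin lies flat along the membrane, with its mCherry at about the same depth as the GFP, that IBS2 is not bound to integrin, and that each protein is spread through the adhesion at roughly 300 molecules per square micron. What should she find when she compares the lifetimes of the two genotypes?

My first question is whether crowding alone could produce FRET, since the tags share a plane even though IBS2 is unbound. At 300 molecules per square micron, the nearest mCherry is typically about 30 nm from a GFP, whereas the Förster radius is roughly 5 nm. Only about 2 to 3% of donors would have an acceptor within that radius. Adding the more distant acceptors, I get a rough efficiency of 3%, falling towards 1% once I allow for the barrels excluding each other and for immature mCherry. To reach 10%, I would need several times the density, or tight co-clustering, which the stated spread doesn't provide.

Could the processing create a difference? Formaldehyde and borohydride may shift GFP's lifetime or damage some fluorophores, but both genotypes are treated together, and losing acceptors would only reduce transfer further.

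So I expect nearly the same lifetime in both genotypes. From a donor value near 2.4 ns, the doubly tagged wings might be shorter by roughly 0.02 to 0.07 ns, which fifteen wings could just resolve or miss. She should see no substantial FRET, even though the tags lie at the same depth, and should not read such a small shift as binding.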